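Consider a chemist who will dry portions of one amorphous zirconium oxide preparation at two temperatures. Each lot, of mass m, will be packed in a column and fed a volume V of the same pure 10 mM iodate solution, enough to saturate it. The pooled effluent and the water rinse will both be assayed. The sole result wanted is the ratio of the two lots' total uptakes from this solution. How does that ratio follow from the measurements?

Let the feed concentration be c, so that cV moles enter the column. If the effluent has volume Ve and concentration ce, and the rinse has volume Vr and concentration cr, the rest is on the solid. Uptake per gram is therefore

q = (cV − ceVe − crVr)/m.

We can split q into a part that NaOH would release and a part that it would leave. After a loading like this, the second part is around a tenth to a fifth of the whole. That split becomes a problem when the test is used to forecast recovery from 1 mM iodate with sulfate, which usually strips completely. Nor would q carry over to such a feed, where capacity is much lower. A forecast would call for repeated cycles with the feed concerned.

This chemist wants only the sum of the two parts, in the very solution being used. The balance gives that sum whatever the reason some iodate stays put, and no stripping term appears in it. The planned measurement is thus the right one. Load and rinse both lots identically, calculate q for each, and report q₁/q₂.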